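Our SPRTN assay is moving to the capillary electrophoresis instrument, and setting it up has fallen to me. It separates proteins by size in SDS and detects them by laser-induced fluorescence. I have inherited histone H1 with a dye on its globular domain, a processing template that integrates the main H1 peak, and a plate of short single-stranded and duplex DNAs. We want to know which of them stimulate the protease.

That main peak could stay the same while H1 is being cut. Short blunt duplexes mostly make SPRTN shave about 2 kDa from the C-terminus. The remainder keeps a globular-domain dye and may migrate with intact H1, while the freed peptide is dark. Changing instruments does not fix that.

I need H1 with a single dye on a cysteine at its very C-terminus, so that even a short clip takes signal out of the parent peak. I also need to rewrite the template to include the smallest species. After clearing free dye from the substrate, I will inject dye alone and a labeled peptide of about 2 kDa to check that they separate. If they do not, I will read the samples on a Tris-Tricine gel.

Any product peak that grows beyond the no-DNA and no-enzyme controls counts as activation. For ranking, I will normalize parent peak area to time zero, fit F(t) = P + (1 − P)exp(−kt) with plateau P, and compare initial rates, k(1 − P).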